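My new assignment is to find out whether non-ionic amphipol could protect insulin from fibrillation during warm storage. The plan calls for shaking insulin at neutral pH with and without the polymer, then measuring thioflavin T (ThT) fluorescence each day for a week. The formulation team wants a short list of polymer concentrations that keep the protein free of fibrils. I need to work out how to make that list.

Most people would start by picking the concentrations with the flattest ThT curves. I can use those to choose candidates, but not to pass them. Monomeric Aβ42 with an eightfold mass excess of non-ionic amphipol at pH 9.0 gives little fluorescence despite abundant fibrils. Whether insulin at neutral pH does likewise isn't established, so I should check.

Once my polymer-free control has formed fibrils, I'll put it and each dim candidate on glow-discharged carbon grids, stain with uranyl formate, and search several fields by electron microscopy. The control will help me find a suitable dilution for insulin. Any candidate with fibrils loses its fibril-free label.

It could still be partly protective, but neither a dim well nor a crowded grid tells me by how much. For that I'd try centrifugation, with HPLC of total and supernatant protein. As that is unvalidated here, I'd first confirm that preformed fibrils pellet in polymer and fresh insulin doesn't.

I'll shortlist only the concentrations that have both low fluorescence and no visible fibrils.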